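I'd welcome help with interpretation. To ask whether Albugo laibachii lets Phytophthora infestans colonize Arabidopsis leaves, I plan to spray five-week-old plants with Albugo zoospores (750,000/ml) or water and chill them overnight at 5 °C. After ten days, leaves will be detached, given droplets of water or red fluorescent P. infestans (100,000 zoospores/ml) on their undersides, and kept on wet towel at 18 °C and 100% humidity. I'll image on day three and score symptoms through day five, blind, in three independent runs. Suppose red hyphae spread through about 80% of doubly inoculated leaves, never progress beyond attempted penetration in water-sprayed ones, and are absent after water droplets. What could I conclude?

The first consideration is whether detachment creates the susceptibility. Cut leaves kept humid for days begin to senesce and can lose some defence capacity. However, the water-sprayed leaves undergo the same chilling, cutting and incubation, and still stop P. infestans at attempted penetration. Detachment alone therefore cannot explain the result. It would have to matter only in combination with Albugo, and strongly enough to turn complete resistance into 80% colonization. That is unlikely, since Albugo has ten days to establish itself on intact plants and imaging comes only three days after cutting. Detachment might alter the extent of growth, but is a poor explanation for the contrast.

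The second consideration is whether the red structures could be Albugo hyphae or autofluorescent damaged tissue. Albugo-infected leaves given water droplets contain both potential sources, yet show no red hyphae, so the signal can be assigned to P. infestans.

The supported conclusion is that prior A. laibachii infection allows P. infestans to colonize otherwise resistant Arabidopsis leaves, in about 80% of cases in this detached-leaf assay. Suppression of nonhost defences is a plausible explanation, although the experiment does not identify the mechanism or show that P. infestans completes its life cycle.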